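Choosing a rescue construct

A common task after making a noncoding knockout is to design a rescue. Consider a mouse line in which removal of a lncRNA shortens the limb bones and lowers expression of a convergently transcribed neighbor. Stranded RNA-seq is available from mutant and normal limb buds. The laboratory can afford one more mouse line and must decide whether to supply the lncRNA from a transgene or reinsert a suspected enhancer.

Both designs assume that the neighbor has lost a normal input. Yet a deletion also removes transcript endings on both strands. If the lncRNA really starts upstream of its annotation, its promoter may survive and drive antisense transcription through the neighbor, possibly lowering expression. Neither construct is designed to correct this, and gene counts cannot reveal it.

The choice should therefore wait for a plot of uniquely mapped coverage, split by strand and genotype, spanning both flanking genes at a scale that shows weak intergenic signal. Locate the actual starts and ends in normal limb buds, including those of unannotated RNAs. Wherever a start survives and its end is deleted, trace the mutant signal beyond the breakpoint. Confirm any extension into the neighbor with long reads or strand-specific RT-PCR.

If an extension exists, the informative new line restores a terminator in the proper orientation. Recovery of the neighbor once the extension stops would support causation. If adequate coverage shows none, tests of RNA and DNA functions can proceed. How often deletions mislead in this way is unknown, so each allele needs inspection.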